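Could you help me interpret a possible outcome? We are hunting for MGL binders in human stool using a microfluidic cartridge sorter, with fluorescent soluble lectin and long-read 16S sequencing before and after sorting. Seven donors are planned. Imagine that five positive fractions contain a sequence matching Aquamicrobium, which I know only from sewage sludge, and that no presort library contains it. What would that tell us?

It would give you a candidate worth growing. Fecal MGL sorts can yield recurring variants that go undetected in the input, and strains matching them can bind specifically. One strain of *Aquamicrobium defluvii* binds both MGL and langerin, so deleting the sequence as sludge contamination would be premature. Selection might be concentrating rare binding cells, or stray material might enter each run and match a binder by coincidence.

Give it no enrichment ratio, since the denominator is unmeasured. Sequence equal event counts from both gates of one stained sample, plus a sample-free blank carried through staining and the cartridge. Concentration in the positive gate raises its priority, while similar levels make its recurrence uninformative about binding. Reads in the blank point to an outside source, binder or not.

Next, culture each matching species separately. Measure staining by flow cytometry in 2 mM CaCl₂, using 25 µg/mL MGL and a 0–50 µg/mL series. Demand blocking by 100 mM GalNAc and independently by 10 mM EGTA. Success would establish neither presence in your sort nor gut residence, so report any passing strain as a binder in culture, separately from the sequence.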